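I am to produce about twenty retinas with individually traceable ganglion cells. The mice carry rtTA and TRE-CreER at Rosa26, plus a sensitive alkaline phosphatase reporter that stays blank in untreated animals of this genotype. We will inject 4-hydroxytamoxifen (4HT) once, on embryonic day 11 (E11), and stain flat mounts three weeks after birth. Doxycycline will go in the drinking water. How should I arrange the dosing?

The standard fear with a sensitive reporter is labeling without any drug, but our untreated animals are blank, so I can let that go.

What interests me more is that the switch is present from fertilization, and I have no use for it until midgestation. An inducible promoter left unused while an embryo develops can stop answering to its inducer, probably because it becomes epigenetically silenced. The date I need the product may therefore be a poor guide to the date I should turn it on.

Here that promoter is the TRE. If I began doxycycline at E8, which seems ample for making protein, I would get few cells or none. I would then blame the 4HT and spend litters raising it, although it can only activate CreER that has been made.

So doxycycline has to start at E2–E4, even though recombination waits until E11. I couldn't have deduced those days; they are simply what works for this combination. Starting from conception allows some recombination without 4HT, which would blur my timing.

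I will check plugs daily and start at E3, before any dam looks pregnant. For the pilot I will give 1 mg/mL until E12, hold that fixed, and vary only the 4HT. Doxycycline-only litters will show background, and litters given doxycycline from conception plus 4HT will be positive controls. If retinas come out blank, I will check the start date before touching the dose.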